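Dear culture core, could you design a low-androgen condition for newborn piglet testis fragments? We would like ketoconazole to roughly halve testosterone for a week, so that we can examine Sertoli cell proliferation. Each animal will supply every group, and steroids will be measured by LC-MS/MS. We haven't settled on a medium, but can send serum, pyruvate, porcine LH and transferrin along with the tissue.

Accumulating precursors often raise fears of assay cross-reaction, but LC-MS/MS will distinguish them from testosterone.

Our attention went to your aim of partial inhibition, with a stimulator of the same pathway among the possible ingredients. Enzyme activity that escapes an inhibitor may be enough to sustain output once the cells are driven harder. If LH did that here, treated fragments would remain well supplied, and unchanged proliferation would wrongly suggest that androgen is irrelevant.

Human fetal testis gives grounds for caution. There hCG, which shares LH's receptor, can disguise ketoconazole's effect, probably by this route. Reports from different labs are mixed, however, and we can't assume that pigs behave alike.

We propose borrowing the human arrangement, in which the base medium has no gonadotropin, 1 µM ketoconazole is compared with vehicle, and hCG goes only to a separate stimulation arm. Human tissue makes enough testosterone that way, but we need to establish that yours does.

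Please send enough for a pilot of vehicle and 1 µM ketoconazole, each with and without LH, all in 10% serum and 0.1% DMSO. We will collect medium every 48 hours, pool it per fragment, and calculate suppression within animals. Provided basal testosterone is readily measured, we will then adjust the dose in LH-free medium, keeping LH for the responsiveness control.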